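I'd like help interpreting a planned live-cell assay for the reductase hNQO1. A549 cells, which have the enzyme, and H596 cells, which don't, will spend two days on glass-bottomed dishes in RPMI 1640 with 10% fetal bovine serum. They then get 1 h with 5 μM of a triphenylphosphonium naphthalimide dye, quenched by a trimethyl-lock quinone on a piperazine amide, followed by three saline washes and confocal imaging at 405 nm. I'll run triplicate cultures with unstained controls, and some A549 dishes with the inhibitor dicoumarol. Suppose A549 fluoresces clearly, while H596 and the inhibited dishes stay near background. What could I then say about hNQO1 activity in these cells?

Darkness in your controls could mean either that the quencher stayed on or that little dye got in. Triphenylphosphonium uptake depends on membrane potential, and dicoumarol can uncouple mitochondria as well as inhibit hNQO1. At tens of micromolar without serum, that could appreciably dim the cells, although albumin binds much of the drug if serum is present. The inhibitor alone is therefore imperfect evidence. However, explaining everything by delivery would also require untreated H596 to take up almost no probe, or lose nearly all of it during washing. A severalfold difference between lines is plausible, but near-total exclusion is much less so. H596 also argues against substantial activation by serum, light or common cellular reductants.

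A lipophilic cation carrying a quinone could also injure cells. To produce your pattern, though, injury would have to generate strong fluorescence selectively in A549 within an hour. That is unlikely at 5 μM, particularly as reduction leads to lactonization, which limits redox cycling. Normal morphology and the unstained dishes would provide reasonable reassurance.

You could say that live A549 cells show dicoumarol-sensitive probe activation, most likely by hNQO1, while H596 cells show none detectable under these conditions. Keep the claim qualitative, since brightness also reflects uptake and retention, and do not infer mitochondrial enzyme from mitochondrial staining, because the dye can move there after cleavage. Loading the unquenched dye into both lines, with and without dicoumarol, would show how much of the contrast comes from delivery.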